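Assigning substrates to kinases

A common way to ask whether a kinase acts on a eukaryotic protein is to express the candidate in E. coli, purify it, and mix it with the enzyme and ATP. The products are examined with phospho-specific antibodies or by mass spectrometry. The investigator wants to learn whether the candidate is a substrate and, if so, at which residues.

Detecting phosphate does not establish its source. Bacterial kinases can modify serine, threonine and tyrosine during expression, even in proteins lacking a kinase domain, and phosphatases may not erase the result. Since the frequency of this is unknown, always blot and map untreated material from the same preparation. Divide each unsaturated blot signal by substrate amount, then subtract the no-kinase value from that of the complete reaction. Accept only reproducible gains requiring ATP and active kinase, and assign to the enzyme only those sites that appear or increase.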